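Auxin is added to worm plates to destroy a tagged protein and reveal its function. At high doses from ethanol stocks, it also leaves the worms' bacterial food growing poorly. Whether the solvent or the acid is responsible is unknown, but hunger could be read as protein loss.

Lifespan researchers face a related trap. They dilute heat-killed bacteria to put worms on a diet, and the larvae may never grow up, probably because heating has already depleted nutrients. Both procedures can take away more nourishment than anyone meant to.

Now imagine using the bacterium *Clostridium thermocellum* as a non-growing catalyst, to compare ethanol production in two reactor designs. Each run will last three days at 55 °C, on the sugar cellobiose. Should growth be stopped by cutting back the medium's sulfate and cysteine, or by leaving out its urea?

Each option subtracts a nutrient, and subtraction misleads when the activity being measured needs that nutrient too. Like underfed worms, the bacteria would perform badly, and the reactors would take the blame. Which shortage is tolerable has to be learned by experiment. Without urea, its nitrogen source, this organism stalls after about a day with half the sugar left, possibly because its sugar-processing enzymes rely on ammonium.

Feeding generously would restore growth, so take the first option, which limits sulfur, although the evidence for it is still thin. Keep urea, omit sodium sulfate and reduce cysteine tenfold to 0.01 g/L. Let the cells double about once before measuring. Calculate yields from moles of cellobiose consumed, less half the moles released as glucose, and compare rates over matching intervals, because they fall quickly at this temperature.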